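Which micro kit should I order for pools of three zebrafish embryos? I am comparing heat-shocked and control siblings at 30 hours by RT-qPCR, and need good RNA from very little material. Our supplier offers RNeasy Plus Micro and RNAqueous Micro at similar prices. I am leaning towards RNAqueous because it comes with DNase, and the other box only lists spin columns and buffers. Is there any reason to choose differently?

Order RNeasy Plus Micro. With so little tissue, its gDNA Eliminator column alone leaves only traces of genomic DNA. The RNAqueous DNase tends to leave more, which inflates expression estimates, and digesting again may not clear it. The evidence is narrow, so check your own extracts by qPCR on 2 ng of RNA, omitting reverse transcription and including water controls. Assay a reference gene with primers that amplify genomic DNA, plus a multicopy repeat, which exposes residue the gene misses. Further digestion is optional if only the repeat amplifies weakly. If the gene amplifies too, digest and retest.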